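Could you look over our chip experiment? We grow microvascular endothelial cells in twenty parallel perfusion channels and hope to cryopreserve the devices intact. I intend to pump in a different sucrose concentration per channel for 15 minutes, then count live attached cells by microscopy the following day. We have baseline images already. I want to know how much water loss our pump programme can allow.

A quick sucrose cutoff could blame water loss for damage that depends on the sugar. Attached endothelial cells may fare worse in sucrose than in NaCl of the same nominal osmolality, so give half your test channels to salt.

Using one isotonic buffer containing calcium and magnesium, pair the solutes at 500 mOsm/kg intervals from 500 to 4000. The 1500 pair needs roughly 375 g sucrose or 38 g NaCl per kilogram of water. Verify the pairs on an osmometer.

Perfuse them simultaneously for 15 minutes, restore isotonic conditions, and count after 24 hours of culture. Divide each count by its baseline, then by the same ratio from identically perfused isotonic channels. Repeat on further chips.

Plot both curves and keep your programme within the range where neither drops appreciably, then test the complete cryoprotectant sequence. Look for bare patches if the curves part, although stripping by viscous sucrose is only a possible explanation. Findings vary between laboratories, so let your chips show which solute, if either, is harsher.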